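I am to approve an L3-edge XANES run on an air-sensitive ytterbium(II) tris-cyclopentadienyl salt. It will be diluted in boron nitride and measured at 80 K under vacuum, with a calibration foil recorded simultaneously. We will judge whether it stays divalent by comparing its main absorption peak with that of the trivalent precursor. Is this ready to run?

Energy drift is the obvious concern, but the foil lets me align every scan.

More interesting is that we assign identity from one position on one axis. That fails when two species land together, as on nonreducing leaf immunoblots, where background near 50 kDa, probably on Rubisco, can pass for a complex of the target protein.

Would my two species land together? They nearly would if reduction filled a 5d orbital, as in the holmium analogue, whose peak drops only about 0.5 eV. There I would need the second derivative, looking for loss of the precursor's minimum 2–3 eV below the peak.

But ytterbium takes its extra electron into 4f, completing the shell, and that lowers the peak by 7–8 eV. The two states will be plainly resolved. I will approve the plan as written, and read any peak 7–8 eV above the divalent one as ytterbium(III).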